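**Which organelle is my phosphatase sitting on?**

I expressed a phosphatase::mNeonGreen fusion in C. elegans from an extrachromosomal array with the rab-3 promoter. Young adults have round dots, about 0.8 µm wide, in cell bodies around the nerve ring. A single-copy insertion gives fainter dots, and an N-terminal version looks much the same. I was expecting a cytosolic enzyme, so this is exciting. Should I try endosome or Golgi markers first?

**Best answer**

First find out whether the dots need your phosphatase at all. Despite being a monomer in vitro, unfused mNeonGreen can make foci of that size in worm neurons, strongly from arrays and faintly from one copy. All your constructs share that possible cause.

Make two more strains. One should express mNeonGreen alone from the rab-3 promoter at matching brightness. Compare dot size and frequency in the same neurons at the same age, without saturating the images. The other should carry your single-copy fusion with mEYFP, which remains diffuse on its own. Verify A206K, because plain EYFP forms some foci, and skip mCherry, which also clumps.

Photobleaching adds a clue. Expect overexpressed mNeonGreen foci to regain only about a third of their lost signal, although real stable structures can recover poorly too.

If the tag-only strain lacks dots and the mEYFP fusion keeps them, confirm their identity with your markers. Until then, call them possible tag aggregates. The evidence concerns free tag and is thin, so your dots may yet be real.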